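**Interpreting a small pool**

A weak ceramide signal suggests a tissue poor in these lipids. Yet if the extract was defatted with hexane, some ceramide left in the discarded layer. The loss grows as water is added to the methanol layer, probably because it becomes a poorer solvent for them.

In general, a step meant to remove an interference also sorts the target, and only what stays is measured.

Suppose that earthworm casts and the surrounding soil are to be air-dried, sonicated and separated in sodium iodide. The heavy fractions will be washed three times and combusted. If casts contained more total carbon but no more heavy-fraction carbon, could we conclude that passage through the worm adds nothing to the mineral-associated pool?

Not yet. The salt corresponds to the fat, the washings to the hexane, and mineral-associated organic matter to the ceramide. Carbon-rich topsoils tend to lose more on washing. Casts may do likewise, which could erase a real gain, although that needs testing.

In topsoil separated with sodium salts, three washes remove approximately a tenth of total carbon. No added standard can be assumed to track this varied material, as one can track ceramides, so repeat the comparison with unwashed pellets. Establish that the iodide is free of carbon and nitrogen, aspirate it, and dry at about 50 °C. Grind each pellet whole and calculate its pool from the mass with salt included. If washing hid a gain, the casts should now exceed the soil.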